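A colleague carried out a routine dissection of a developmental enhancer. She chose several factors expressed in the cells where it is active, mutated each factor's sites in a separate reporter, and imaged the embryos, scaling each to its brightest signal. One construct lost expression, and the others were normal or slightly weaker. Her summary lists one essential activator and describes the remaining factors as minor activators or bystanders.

These constructs do not yet support those labels. Sites can be essential because they block a repressor, and while they do so, mutating that repressor's sites may have no effect or even lower expression slightly. One of her minor activators could be capable of silencing the enhancer.

She should combine the mutation that abolished expression with each of the mild ones, starting with factors known to repress elsewhere. Adding mutations to a blank reporter is informative because expression can come back.

Each double should be stained with its two singles and the wild type, and each expression domain measured against a co-stained reference. Her present scaling erases overall differences.

Calling the essential sites A and the mild sites B, she should compute B mutant minus wild type and double minus A mutant. A clear gain confined to the second comparison indicates that A counters repression through B, whether or not it also activates. Gains in both indicate ordinary repression opposing activation. No rescue leaves activation plausible, subject to repressors she has not tested. Until then, the summary should describe the expression changes and leave the roles open.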